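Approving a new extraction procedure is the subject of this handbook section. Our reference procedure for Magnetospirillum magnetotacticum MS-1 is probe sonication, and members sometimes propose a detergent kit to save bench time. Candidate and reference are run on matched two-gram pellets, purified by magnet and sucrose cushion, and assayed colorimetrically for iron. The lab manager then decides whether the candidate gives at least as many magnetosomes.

Accept iron as yield only after showing that lysis is nearly complete and the product contains no cells.

1. Determine the intact fraction, u, from counts taken before and after lysis with a permeant DNA stain. Intact cells can withstand repeated magnetic washing and pass a 60% sucrose cushion, and as little as 25–45% of their iron may be magnetite.

2. Record the possible overstatement, ku/[f(1 − u)], using 0.25–0.45 for the magnetite fraction f and 0–1 for the cell-to-magnetosome recovery ratio k. Disregard any advantage within that span. At k = 1, a kit lysing 90% reads about 25–45% too high and could beat a better procedure.

3. Examine numerous electron microscopy fields at low power, because close-ups easily miss scattered cells. If any are present, sonicate cold in pulses and purify again before assaying.

4. Rewash one portion after thorough disruption and another without it. The predicted bias rests on limited evidence, so look for cells and extra iron disappearing together before blaming carryover.

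5. Keep sonication if doubt remains, because it generally releases particles most completely.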